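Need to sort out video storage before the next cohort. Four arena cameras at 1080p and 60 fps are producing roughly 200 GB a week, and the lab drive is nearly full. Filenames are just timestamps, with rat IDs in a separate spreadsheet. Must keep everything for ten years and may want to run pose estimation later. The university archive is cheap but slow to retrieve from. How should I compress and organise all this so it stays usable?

I'd put the untouched originals in the university archive and keep compressed working copies locally. Originals will total about 10 TB per year of continuous recording, so if that costs too much, archive validated compressed copies instead.

1. Free up space now by archiving finished cohorts, verifying checksums before deleting anything. Confirm that the archive keeps a second copy elsewhere.
2. Compress with `ffmpeg -i in.avi -c:v libx264 -crf 20 -preset slow -pix_fmt yuv420p -an out.mp4`, which keeps the resolution and frame rate but drops audio. Static arena footage often shrinks severalfold.
3. Before running the batch, compare DeepLabCut or SLEAP tracking on a few original and compressed clips, including your darkest. Use CRF 17 if tracking suffers, or try 23 for smaller files.
4. Script the renaming from your spreadsheet, using names like `C03_R017_20250314T0930_test_cam2.mp4`, in folders by project and cohort.
5. Keep one CSV row per video with both filenames, rat, session, checksum and archive location. Store treatments separately so scoring stays blind.
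6. Archive in bundles by cohort and day, with the CSV, treatment key and a README, and test a restore yearly.

For the next cohort, 30 fps is enough unless you need fast paw or gait movements. Film an ID card and a ruler at the start, so every video carries its own identity and scale.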